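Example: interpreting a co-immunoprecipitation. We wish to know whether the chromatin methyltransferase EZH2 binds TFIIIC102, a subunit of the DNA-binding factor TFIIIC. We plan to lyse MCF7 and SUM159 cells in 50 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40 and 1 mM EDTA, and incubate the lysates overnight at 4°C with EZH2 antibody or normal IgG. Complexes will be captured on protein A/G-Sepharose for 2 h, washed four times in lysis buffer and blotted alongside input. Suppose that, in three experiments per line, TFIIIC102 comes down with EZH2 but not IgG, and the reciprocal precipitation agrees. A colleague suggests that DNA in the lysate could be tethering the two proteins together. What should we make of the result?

Co-immunoprecipitation works most simply for soluble proteins, where travelling together implies protein contacts. It silently assumes that neither partner is riding on a shared polymer. EZH2 and TFIIIC both occupy chromatin, so the colleague's question is fair. Neither IgG nor the reciprocal precipitation answers it, because a DNA bridge would be antibody-specific and work in both directions.

What matters is how much suitable DNA reaches the beads. This protocol has no crosslinking, sonication or nuclease digestion to produce short, soluble chromatin fragments, and EDTA suppresses the metal-dependent nucleases that would otherwise generate them. In NP-40 with 150 mM salt, most chromatin stays insoluble and leaves with the pellet, provided the lysate receives the usual clearing spin. The material precipitated is therefore mainly the extractable protein pool. Residual fragments would have to carry both proteins and retain them overnight and through four washes. That is possible, especially for a faint band from a viscous lysate, but it is the less likely explanation in a well-cleared extract. Carried-over chromatin clumps would also tend to contaminate the IgG lane.

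Another possible bridge is a third molecule. Other PRC2 or TFIIIC subunits survive this buffer, as can RNA, which PRC2 binds readily. Since both proteins normally live in multisubunit complexes, an indirect connection is quite plausible and limits what "binds" can mean.

The result is best read as evidence that EZH2 and TFIIIC102 associate in extracts of both lines, probably without needing DNA, although direct contact would require a test with purified proteins. Before the association is explicitly called DNA-independent, one precipitation should be repeated with roughly 50 µg/mL ethidium bromide throughout, or with Benzonase, which also removes RNA and needs magnesium in excess of the EDTA. The interaction is expected to persist.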